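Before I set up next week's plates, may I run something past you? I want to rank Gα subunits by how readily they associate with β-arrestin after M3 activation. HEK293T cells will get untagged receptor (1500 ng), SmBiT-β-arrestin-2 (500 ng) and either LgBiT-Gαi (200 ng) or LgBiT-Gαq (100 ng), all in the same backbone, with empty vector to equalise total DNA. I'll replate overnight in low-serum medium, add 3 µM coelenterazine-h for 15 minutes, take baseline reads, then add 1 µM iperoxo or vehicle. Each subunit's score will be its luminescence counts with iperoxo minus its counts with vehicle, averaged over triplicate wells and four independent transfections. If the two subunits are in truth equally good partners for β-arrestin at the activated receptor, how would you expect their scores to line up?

Luminescence here counts reconstituted luciferase molecules. That number depends on how readily a Gα subunit comes near β-arrestin, but also on how much LgBiT-tagged protein is present and how well the tag is positioned to meet SmBiT.

The main concern is abundance. Gαi receives twice as much plasmid as Gαq in the same backbone, and empty vector equalises total DNA without equalising the fusion proteins. Subtracting vehicle removes the basal signal but leaves any multiplying factor intact. As an illustration, if iperoxo triples both signals, Gαq might go from 1,000 to 3,000 counts and Gαi from 2,000 to 6,000. The scores would be 2,000 and 4,000 despite identical behaviour. The bias would disappear only if Gαq happened to accumulate twice as well per nanogram, or if both fusions saturated the available activated β-arrestin. Neither can be assumed, and repeated transfections will simply reproduce the difference.

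A second concern is that recruitment of β-arrestin to the membrane can increase chance encounters with any LgBiT located there. Even without specific association, both subunits could therefore score above zero, again roughly in proportion to their abundance.

Equally good partners should thus give unequal scores, most likely with Gαi ahead by roughly twofold, although protein stability and tag geometry could shift that figure. This would look like a preference for Gαi where none exists. Before running the plates, titrate the plasmids to matched LgBiT levels, measured by adding excess HiBiT peptide to parallel lysates. Normalise each well to its own baseline and express the iperoxo response as a fold change over vehicle, checking that this holds steady across the titration. A membrane-anchored LgBiT at matched expression will show how much of the response is due to chance encounters.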